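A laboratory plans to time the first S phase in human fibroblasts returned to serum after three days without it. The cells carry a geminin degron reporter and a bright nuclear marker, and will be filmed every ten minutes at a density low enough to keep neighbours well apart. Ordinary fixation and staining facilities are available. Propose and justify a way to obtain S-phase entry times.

Tracking errors are a common worry with motile cells, but well-separated, brightly marked nuclei make them unlikely. The subtler issue is that the reporter's customary meaning comes from cells in a different physiological state. A benchmark preserves the properties of its source population and imposes them on any other. Thus adult rats predict too shallow a depth for the reversal of slow cortical waves in juveniles, whose synaptic currents are immature.

Here the benchmark is the near coincidence of reporter onset and replication in cycling cells. In MCF10A epithelial cells released from starvation, EdU instead becomes detectable about an hour after onset, for unconfirmed reasons. Onset may therefore call fibroblast entry early too, but neither the delay nor its size can be assumed.

The laboratory should measure its own offset. It should film released and cycling fibroblasts, detect onset identically in both, add EdU for 10–15 minutes and fix immediately. Cells are matched to traces and grouped in 20–30 minute bins since onset, each exceeding 50 cells. The offset is the time when median EdU rises persistently above reporter-low G1 cells, and should agree across replicates. Entry time is then onset plus that condition's offset, minus release time.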